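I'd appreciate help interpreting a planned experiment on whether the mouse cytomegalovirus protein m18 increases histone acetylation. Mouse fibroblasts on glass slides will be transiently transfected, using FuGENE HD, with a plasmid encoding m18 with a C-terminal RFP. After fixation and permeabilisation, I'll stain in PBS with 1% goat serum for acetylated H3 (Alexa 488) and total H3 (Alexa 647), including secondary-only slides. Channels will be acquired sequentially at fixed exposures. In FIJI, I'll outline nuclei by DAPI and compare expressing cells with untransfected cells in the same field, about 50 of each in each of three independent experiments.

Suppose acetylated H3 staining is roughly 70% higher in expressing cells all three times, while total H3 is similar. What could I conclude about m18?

If this result misled you despite clean controls, the first place I'd look is how cells ended up in the two groups. Expressing cells have taken up plenty of DNA, are making a foreign protein and tend to have divided recently. Neither secondary-only slides nor neighbouring cells separate those things from m18. However, the neighbours also encountered FuGENE and DNA, and similar total H3 argues against more chromatin or better antibody access. Transfection or RFP would have to raise acetylation per histone by about 70% across the nucleus. A small shift is believable, but one that large is unlikely in healthy-looking cells.

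The other route is light from the tag entering the acetyl-H3 channel. Some RFPs have a green-emitting form, which sequential acquisition would not remove. It would need to supply about 70% as much light as a normal nuclear stain for an abundant histone mark, which is improbable with ordinary filters. Your secondary-only slides, provided they are transfected, would also reveal it as green signal confined to red cells. Staining and illumination differences are largely dealt with by comparing cells in the same field.

You could reasonably conclude that expressing m18-RFP increases bulk H3 acetylation, at the sites your antibody recognises, in these fibroblasts, without a matching rise in H3 and without other viral proteins. The likeliest cause is m18 itself, and an RFP-only transfection would secure that attribution; I'd expect it to show little change. The 70% describes staining intensity, so it needn't equal the change in the number of acetyl groups. The experiment leaves open whether m18 acts directly, whether it promotes acetylation or hinders deacetylation, and whether the same happens at the levels made during infection.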